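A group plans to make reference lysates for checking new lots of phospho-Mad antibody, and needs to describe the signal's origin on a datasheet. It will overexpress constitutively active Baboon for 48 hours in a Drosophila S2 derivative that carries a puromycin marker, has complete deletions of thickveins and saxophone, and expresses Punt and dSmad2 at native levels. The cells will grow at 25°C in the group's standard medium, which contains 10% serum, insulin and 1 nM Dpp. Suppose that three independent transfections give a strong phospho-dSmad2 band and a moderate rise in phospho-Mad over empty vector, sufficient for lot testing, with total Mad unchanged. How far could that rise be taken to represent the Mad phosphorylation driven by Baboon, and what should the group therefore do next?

Mad is normally the substrate of the BMP receptors, and there is Dpp in the medium, so our first concern is whether the rise could really be Dpp signalling. Empty vector alone wouldn't settle that, because excess Baboon might alter the response to Dpp, for instance by competing for Punt. But Dpp needs Thickveins or Saxophone to phosphorylate Mad by that route, and both genes are completely deleted. The same fact disposes of Baboon recruiting those receptors or inducing a ligand that acts through them, and of any BMPs in the serum.

Could we simply be seeing more Mad protein? Total Mad is unchanged. Insulin, serum and the puromycin marker are common to both samples, and empty vector accounts for transfection. Growth-factor pathways can affect Smad linker phosphorylation, but the usual phospho-Mad antibody recognises the receptor-targeted C-terminal site.

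Could the antibody be detecting the abundant phospho-dSmad2 instead? Their tails are related, but established phospho-Mad antibodies generally distinguish the two classes, and nothing described suggests otherwise. Strongly active Activin-type receptors are also capable of phosphorylating BMP-type Smads. A strong dSmad2 response with a moderate Mad response is just what we'd expect from Baboon acting on its preferred substrate and a secondary one.

We can therefore attribute essentially the whole rise over empty vector to Baboon activity, with high confidence. Direct phosphorylation is the likeliest mechanism, though the datasheet needn't claim that, or anything about native Baboon levels.

The group should go ahead and make the paired lysates in its standard medium, describing the signal as Mad phosphorylation induced by overexpressed, constitutively active Baboon in S2-derived cells lacking Thickveins and Saxophone.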